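Weak signalling from a fly Robo3 receptor redesigned to resist cleavage would seem to show that cleavage matters. Yet in cultured cells, the borrowed domain swap leaves cleavage intact and removes binding to a partner that raises surface levels. An alteration can disturb any job that the altered part performs.

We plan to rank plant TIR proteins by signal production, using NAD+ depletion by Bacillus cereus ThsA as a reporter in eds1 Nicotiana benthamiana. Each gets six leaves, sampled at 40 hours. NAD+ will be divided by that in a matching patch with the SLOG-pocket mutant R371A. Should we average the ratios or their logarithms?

Either average assumes that the denominator's mutant has lost just one ability, although functions housed together often fail together.

| | Robo3 | ThsA |
|---|---|---|
| Change | Domain swap | R371A |
| Target | Cleavage | Sensing |
| Other casualty | Partner binding | Probably restraint of the NADase |

The direction is particular to ThsA: R371A depletes leaf NAD+ without any producer, and kills tissue by about day five. The shrunken denominator would inflate the ratios, making weak producers look inactive.

Treat pocket mutants as possible gain-of-function alleles until compared with unstimulated wild type in these leaves. For your denominator, use wild-type ThsA with each producer's catalytic-glutamate mutant. Include catalytically dead ThsA N112A, and dilute producers until they neither deplete NAD+ nor kill alone. Then average the logarithms of the new ratios across leaves.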